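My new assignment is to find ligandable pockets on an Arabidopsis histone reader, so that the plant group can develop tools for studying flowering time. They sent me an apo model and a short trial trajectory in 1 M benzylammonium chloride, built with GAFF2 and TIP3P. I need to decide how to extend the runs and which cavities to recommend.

I cannot trust charge to keep these rings apart, and stacking would starve the pockets of free probes. The evidence comes only from isoindoline, so I will check my own trajectory for lasting clusters and a strong ring-centre radial distribution peak at 3.5–6 Å. If they appear, each ring gets a chargeless central dummy, starting with Rmin = 12 Å and ε = 0.0001 kcal/mol between dummies and zero Lennard-Jones terms with everything else. I will extend the runs once that peak is gone and the curve plateaus near one.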